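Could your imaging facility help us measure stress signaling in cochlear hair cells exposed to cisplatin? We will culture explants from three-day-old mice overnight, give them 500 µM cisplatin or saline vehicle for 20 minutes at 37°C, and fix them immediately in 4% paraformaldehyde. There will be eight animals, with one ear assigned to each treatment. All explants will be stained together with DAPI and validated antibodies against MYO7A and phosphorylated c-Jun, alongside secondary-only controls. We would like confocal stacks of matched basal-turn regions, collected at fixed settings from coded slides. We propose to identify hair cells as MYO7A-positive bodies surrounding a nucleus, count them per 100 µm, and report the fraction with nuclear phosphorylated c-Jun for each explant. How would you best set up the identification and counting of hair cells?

Using MYO7A to define the cells would be risky if cisplatin removed the marker or the cells themselves, because the most stressed would drop out of your denominator. That is a real concern after a day or two of injury. Here, although 500 µM is a high dose, you fix after only 20 minutes. That leaves very little time for an abundant protein to be degraded or for hair cells to die and be extruded, and there is no recovery period in which damage could progress. I would expect MYO7A to identify them equally well in both arms.

Dissection and overnight culture can cause some loss and activate c-Jun on their own. Pairing ears from each animal and matching the basal regions keeps that background comparable, while your counts per 100 µm will show any marked imbalance. Common staining, fixed settings and coded slides leave little room for a systematic scoring difference.

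The remaining difficulty is assigning each nucleus to the right cell. Supporting cells lie close beneath and between hair cells and can also contain phosphorylated c-Jun, so a flattened projection could credit their signal to a hair cell. Your requirement that MYO7A surround the nucleus resolves this when applied within the stack. At this age the single inner row and three outer rows also make missed or doubled cells easy to notice.

I would use your identification rule as proposed, with optical sections about 1 µm apart through the full depth of the hair cells. Mark each nucleus once using only MYO7A and DAPI, and measure length along the curve of the inner row. Then read phosphorylated c-Jun within those nuclei against one threshold set before decoding, and compare the explant fractions as eight pairs. I am confident this will count the cells reliably without an additional marker. I am less sure how much signaling will have developed by 20 minutes, but that is what your experiment will measure.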